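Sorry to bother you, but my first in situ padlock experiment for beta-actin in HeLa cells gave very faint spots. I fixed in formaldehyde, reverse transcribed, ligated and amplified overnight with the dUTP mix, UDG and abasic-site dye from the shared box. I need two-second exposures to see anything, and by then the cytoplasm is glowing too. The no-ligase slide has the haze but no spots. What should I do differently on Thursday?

On Thursday, I'd amplify with ordinary dNTPs, leave out the UDG and abasic-site dye, and detect with a fluorescent oligo. Your spots depend on ligase, so the padlock is probably working. The likeliest problem is the readout, since the dye can bind other cellular material and uracil excision makes the product fragile. A dUTP-rich mix can also give less signal overnight, possibly because crowded dyes quench each other.

- Order or borrow a Cy3 or Cy5 oligo of about 20 bases today. It should have the same sequence as part of your padlock backbone, because the product is the complement.
- Keep everything through ligation unchanged, then amplify overnight at 30 °C with about 1 U/µL phi29 and 250 µM of each dNTP.
- Hybridize the oligo at 100 nM in 2× SSC with 20% formamide for 30 minutes at 37 °C.
- Wash three times in PBS with 0.05% Tween, stain with DAPI and mount in antifade.

You should see distinct spots at a few hundred milliseconds or less. Repeat the no-ligase control and add an unstained slide. If that glows too, the haze is autofluorescence, which is usually weaker in Cy5. If the background clears but spots stay faint, try fresh phi29 and buffer.

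Should the oligo not arrive in time, amplify anyway and hold the slides in PBS at 4 °C for a few days.

If you retry the abasic-site dye, compare the shared mix overnight with one containing 1% dUTP and 99% dTTP. The best ratio may differ in cells, and the haze may remain.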